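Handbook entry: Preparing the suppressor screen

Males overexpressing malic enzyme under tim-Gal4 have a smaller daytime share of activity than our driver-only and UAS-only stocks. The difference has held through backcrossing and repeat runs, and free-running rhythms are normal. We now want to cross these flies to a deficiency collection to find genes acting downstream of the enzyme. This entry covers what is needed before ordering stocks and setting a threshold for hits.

Hold the screen until malic enzyme flies have been shown to differ from flies expressing unrelated proteins under tim-Gal4. With this driver, making even an irrelevant protein can shift day/night activity and spare period and rhythm strength. Our present controls make no driven protein, so backcrossing and repetition cannot expose this. We could spend months mapping suppressors unconnected to the enzyme's function.

1. Cross the driver to the enzyme line, a catalytic mutant, UAS-lacZ and UAS-luciferase. Two unrelated proteins guard against a quirk of either one.
2. Match background, copy number and, where possible, vector and landing site, because these can affect behavior or dose.
3. Outcross the driver and each UAS line. The resulting nine genotypes give every cross its own baselines.
4. Monitor about 32 males per genotype simultaneously, through five light-dark days and at least four dark days. A shared run keeps batch differences out of the comparison.
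5. Score each male as (D − N)/(D + N), using mean day and night activity, separately for each lighting condition. Plot D and N too, to see which changed.
6. Compare each unrelated protein with its parental controls. The artifact is documented only for males with this driver and has no standard size, so we need our own estimate of its size and direction.
7. Test the enzyme directly against both unrelated proteins and its parental controls by ANOVA and Tukey's test. The screen depends on consistent differences here. Confirm that the UAS-only lines do not account for them, since insertions can act without Gal4.
8. Describe the phenotype as catalytic only if the enzyme also differs from the mutant at similar protein levels. A shared phenotype is ambiguous, as it could reflect residual activity, binding or expression burden.

If step 7 succeeds, base the hit threshold on the gap between the enzyme and the unrelated proteins. If those proteins reproduce the shift, record "no evidence of a specific effect" and do not screen on this phenotype.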